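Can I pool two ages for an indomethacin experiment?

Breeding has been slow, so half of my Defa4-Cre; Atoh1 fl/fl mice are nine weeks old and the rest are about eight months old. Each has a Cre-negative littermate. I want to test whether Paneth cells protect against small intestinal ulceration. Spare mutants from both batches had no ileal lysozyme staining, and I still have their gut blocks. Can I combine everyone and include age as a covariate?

Keep the batches apart until you know what each one lacks. This genotype can give selective Paneth loss in young adults and general small intestinal secretory loss from around six months. Lysozyme disappears in both situations, so your check cannot distinguish them. An age covariate would still blend two different defects into one genotype effect.

Start by comparing the driver's intended target, Paneth cells, with the lineages that depend on Atoh1, which also include goblet and enteroendocrine cells. That larger set is what you could lose wherever the driver is active.

For the eight-month batch, anticipate ileal epithelium made up largely of enterocytes. Their colons should still contain colonocytes, goblet, enteroendocrine, and tuft cells, with the usual absence of Paneth cells. Gradual accumulation of crypts founded by recombined stem cells might explain this, although the idea has not been tested.

The decisive step is to recut your blocks. Add MUC2, chromogranin A, and DCLK1 to the lysozyme stain, and put colon from the same mouse on each slide to show that the three new antibodies work. Count positive cells per crypt-villus unit in both batches and in controls of the same ages. Read DCLK1 independently, as ileal tuft cells can form without Atoh1 and their presence does not prove selectivity. Use untreated tissue, since injury itself can alter the counts.

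Then assign the animals accordingly. Young mutants that retain the other lineages can answer your Paneth question. Back that result with a separate approach, such as Cre-activated diphtheria toxin A ablation, which should leave no surviving mutant clones. Older mutants with broad loss can help distinguish small intestinal from colonic secretory functions, but worse ulcers in them could simply reflect missing mucus.

Treat six months as a rough guide. The evidence is sparse, qualitative, and drawn from a TNF-overexpressing background, so sample intermediate ages if you need a cutoff for your colony.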